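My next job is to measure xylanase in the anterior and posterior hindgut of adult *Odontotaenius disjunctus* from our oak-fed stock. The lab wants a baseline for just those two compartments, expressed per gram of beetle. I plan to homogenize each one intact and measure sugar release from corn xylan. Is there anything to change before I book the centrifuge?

I'd worry about intact segments if I were comparing the midgut with the hindgut. Most of this beetle's midgut activity stays with the wall, giving whole midguts a first place that their contents don't earn. But both my samples are hindgut, where intact segments and contents give similar activity. Whatever explains the midgut's behavior, it doesn't enter my comparison.

I'll weigh two beetles per replicate and homogenize the paired segments in 100 µL of HEPES, at pH 7.2 for anterior and 6.8 for posterior hindgut. After sonicating and centrifuging, I'll keep the supernatant, wash the pellet with protease inhibitor solution, and extract it with CelLytic B. That pellet matters, because wood particles hold about half the anterior compartment's luminal activity.

For each extract, I'll put 30 µL with 200 µL of 0.025% corn xylan at the compartment's pH for 1 hour at 37°C, read reducing sugars, and sum the two activities per gram of beetle. I'll book the centrifuge and use intact segments as planned.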